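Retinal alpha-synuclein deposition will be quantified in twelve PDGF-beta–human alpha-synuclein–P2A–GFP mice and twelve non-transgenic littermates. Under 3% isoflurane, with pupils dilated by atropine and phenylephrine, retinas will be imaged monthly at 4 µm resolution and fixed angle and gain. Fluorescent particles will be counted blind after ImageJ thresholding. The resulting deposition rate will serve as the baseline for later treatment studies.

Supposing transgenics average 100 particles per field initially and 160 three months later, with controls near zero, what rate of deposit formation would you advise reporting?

The arithmetic gives 60 additional particles over three months, or 20 per field per month. The difficulty is what those particles represent. P2A causes ribosomal skipping during translation, so alpha-synuclein and GFP are released as separate proteins. GFP therefore marks cells expressing the transgene and does not follow alpha-synuclein into deposits.

Incomplete skipping can leave some fusion protein, but this minor fraction would have to dominate the counted signal against abundant free GFP, which is unlikely. At 4 µm resolution, the particles are most plausibly fluorescent cell bodies. Their count could rise as expression increases and more cells cross the threshold. Non-transgenic littermates lack GFP altogether, so their near-zero counts argue against ordinary autofluorescence but cannot distinguish labelled cells from deposits.

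No deposit formation rate should be reported. The supportable result is a net increase of about 20 GFP-positive particles per field per month, which is unsuitable as a deposition baseline because a treatment could clear aggregates without changing it. Deposition needs a direct measurement in retinas collected at several ages, such as staining for aggregated or phospho-Ser129 alpha-synuclein with proteinase K resistance, compared with the GFP pattern. Live tracking would require a validated fusion reporter or aggregate-binding probe.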